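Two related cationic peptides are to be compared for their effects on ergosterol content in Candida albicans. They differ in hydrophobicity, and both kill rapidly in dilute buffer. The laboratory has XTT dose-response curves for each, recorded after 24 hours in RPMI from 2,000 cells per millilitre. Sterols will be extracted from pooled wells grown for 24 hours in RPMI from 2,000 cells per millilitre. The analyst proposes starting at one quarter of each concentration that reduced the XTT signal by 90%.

A potency value belongs to the medium, cell density, exposure time and endpoint that produced it. For a given peptide, we can therefore write, as rough bookkeeping:

IC90 in culture = reference concentration × S × A.

Here IC90 is the concentration reducing metabolic activity by 90%, S accounts for changing the medium, and A accounts for changing density, time and endpoint.

When the reference is a short killing assay in low-salt buffer, S can differ greatly between analogues. A dilute, long growth assay tends to make A less than one, which can cancel a small salt penalty but not a large one. No shared multiplier is then dependable.

Here the reference is already an IC90 measured in RPMI at the intended density and duration. Both S and A equal one, and the analyst's proposal stands. Start at IC90 ÷ 4 for each peptide, moving towards IC90 ÷ 2 if its curve shows too little inhibition. These fractions are only starting points, so confirm reduced but substantial growth and mostly intact membranes before extracting.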